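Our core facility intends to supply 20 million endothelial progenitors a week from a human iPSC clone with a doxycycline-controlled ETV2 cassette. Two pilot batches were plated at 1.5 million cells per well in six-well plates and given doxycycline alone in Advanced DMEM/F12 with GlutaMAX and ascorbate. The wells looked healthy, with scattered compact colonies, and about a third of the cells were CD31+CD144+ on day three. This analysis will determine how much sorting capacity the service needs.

Fractions this low commonly arise when ETV2 is induced in a medium borrowed from mesoderm protocols. Advanced DMEM/F12 is sold as basal but contains insulin, which reduces purity. Its richness may also sustain unconverted cells, though that is unproven. Sizing a sorter from these pilots could therefore buy equipment we do not need.

We will first repeat production in plain DMEM/F12. Cells will be plated on Matrigel in mTeSR with 10 µM Y-27632. A day later, nearly confluent wells will be rinsed and switched to plain medium containing 1 µg/mL doxycycline, renewed daily, with no serum, growth factors, ITS or B-27. Because our clone's best density is unknown, three independent runs will each cover 1, 2 and 3 million cells per well.

At 72 hours we anticipate purity above roughly 95%, but no net growth. Yield will be viable harvest × double-positive fraction ÷ cells plated, and weekly input will be 20 million divided by that yield. Sorting will be reconsidered only if purity stays low with medium and confluence verified.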